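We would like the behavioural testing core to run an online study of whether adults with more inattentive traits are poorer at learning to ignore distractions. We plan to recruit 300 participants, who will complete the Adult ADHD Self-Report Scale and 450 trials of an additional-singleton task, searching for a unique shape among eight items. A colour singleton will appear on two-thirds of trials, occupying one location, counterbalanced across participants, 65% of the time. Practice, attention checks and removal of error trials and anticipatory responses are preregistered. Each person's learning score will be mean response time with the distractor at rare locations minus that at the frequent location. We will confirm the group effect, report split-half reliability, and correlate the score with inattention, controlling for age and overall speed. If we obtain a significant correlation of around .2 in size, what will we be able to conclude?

With 300 people, a correlation of .2 has a confidence interval of roughly .09 to .31, so I would take the association seriously. Counterbalancing deals with favoured screen positions, and the speed covariate makes general slowing an unlikely explanation. Difference scores are noisy, but random noise would tend to shrink the correlation.

My difficulty is with what the score contains. The singleton teaches people where to suppress, but it also produces the distraction that suppression reduces. Someone who loses 100 ms to it and learns to halve that cost scores 50 ms. Someone who loses 60 ms and also halves it scores 30 ms. If inattentive people are more strongly captured, they could look like better learners with identical proportional learning. Controlling for overall speed would not remove this.

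Each singleton also leaves a brief aftereffect at its location. A distractor at the frequent location follows one in the same place about 43% of the time, compared with about 3% at a rare location. Part of the score could therefore reflect carryover from the previous trial. And because the distractor occupies a slot, the target can appear at the suppressed location in the rare condition but never in the frequent one, mixing a cost of finding targets into the benefit of ignoring distractors. All these contributions could be stable, so good split-half reliability would not separate them.

As planned, I would conclude only that self-reported inattention is modestly associated with how much distractor location affects response time. A negative correlation would fit poorer learning, but I am confident that neither sign would establish a learning difference.

I would run the study with two preregistered additions. I would recompute the score without distractor location repeats or targets at the frequent location. I would also add a short opening block with evenly distributed distractors and adjust for capture measured there, since capture estimated from the rare trials shares noise with the score. A negative association surviving both would reasonably support weaker learned spatial suppression.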